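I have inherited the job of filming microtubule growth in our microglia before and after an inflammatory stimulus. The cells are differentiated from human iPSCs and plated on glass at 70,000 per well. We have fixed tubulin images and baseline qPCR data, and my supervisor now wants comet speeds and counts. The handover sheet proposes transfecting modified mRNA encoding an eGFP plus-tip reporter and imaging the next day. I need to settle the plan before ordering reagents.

These cells are human and stem-cell-derived, and that decides how I will deliver the reporter.

Had they been neonatal mouse microglia, shaken off and kept in serum, I would question the need for mRNA. In those cultures, ordinary single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, can give low, uniform, trackable expression within two days without detectably raising inflammatory markers. Assuming that they require mRNA, or a special capsid and a week, creates unnecessary work. Even there, labs disagree, and I would check with a pilot.

I have no grounds for extending that shortcut to human cells. Modified mRNA is a sensible standard choice for ours, so I will follow the handover sheet.

1. I will keep our established medium and coating so that the existing baseline data remain useful.
2. I will order purified, nucleoside-modified reporter mRNA and a transfection reagent intended for mRNA.
3. I will try the supplier's suggested amount along with a lower and a higher one, including reagent-only and untreated wells.
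4. The next day, I will count fluorescent cells, inspect their health and collect five-minute movies. I will keep the smallest amount that produces clearly separated comets.
5. I will compare IL1B, PTGS2 and an interferon-responsive gene such as IFIT1 across those wells, with a stimulated positive control. Introduced RNA can trigger innate sensors, so healthy morphology is not enough.
6. I will confirm that transfected cells still react to our stimulus and that the signal lasts through the session.
7. I will then film stimulated and vehicle wells at matched times after transfection, extract speeds and counts with fixed tracking settings, and repeat with independent differentiations.

The mRNA order can go in today as proposed.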